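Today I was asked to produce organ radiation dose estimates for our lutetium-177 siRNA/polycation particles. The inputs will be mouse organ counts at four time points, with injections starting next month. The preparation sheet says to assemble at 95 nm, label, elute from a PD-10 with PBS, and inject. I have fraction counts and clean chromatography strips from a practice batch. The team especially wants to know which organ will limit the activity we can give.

My estimates depend on what enters the vein. That PBS desalting step can create micron-sized aggregates, which clean strips would miss and which might make the lungs appear dose-limiting. I will have the pool filtered through sterile 0.22 µm PVDF, allowing for roughly 20% loss. Both injected activity and particle concentration must come from the filtrate, with volume equal to particle dose per kilogram × body mass ÷ that concentration. The lung effect is only an inference, but I can check size before and after filtering, recovery and siRNA retention using stable lutetium.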